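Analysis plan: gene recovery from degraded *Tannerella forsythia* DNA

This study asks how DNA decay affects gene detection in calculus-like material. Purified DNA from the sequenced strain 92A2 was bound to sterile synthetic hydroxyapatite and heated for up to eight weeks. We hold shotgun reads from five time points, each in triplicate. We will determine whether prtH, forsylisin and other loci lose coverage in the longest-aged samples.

Reads will be mapped directly to the 92A2 genome. Excavated calculus would first need assembly and species assignment by average nucleotide identity, because it often contains *Candidatus* Tannerella abscondita, which aligns to *T. forsythia* while lacking prtH and forsylisin. Our material received DNA from one known strain, so the reference is already correct.

After removing duplicates, we will divide each gene's mean depth by the genome-wide median and compare this ratio across time points. Declines will be read as preservation or recovery bias and examined against GC content.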